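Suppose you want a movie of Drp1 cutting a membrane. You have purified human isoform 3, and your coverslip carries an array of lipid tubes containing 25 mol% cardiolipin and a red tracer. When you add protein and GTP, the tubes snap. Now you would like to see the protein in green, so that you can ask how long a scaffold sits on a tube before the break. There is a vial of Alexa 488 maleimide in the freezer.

Most people would label the cysteines, add unlabeled Drp1 and check for cutting, but the unlabeled protein can pass that check by itself. Your movie could then miss working scaffolds. An hour with tenfold excess Alexa 488 maleimide at room temperature essentially abolishes lipid-stimulated GTPase activity.

So test your probe alone, with wild type in parallel. Use malachite green to follow phosphate release from 1 µM protein and 1 mM GTP at 37 °C, with and without liposomes (100 µM lipid, 25% cardiolipin). Divide the rate with lipid by the rate without, reject anything near one, and compare absolute rates too. Then leave the probe on tubes for ten minutes, wash, and make sure it stays bound.

What might pass? BODIPY-FL iodoacetamide can preserve stimulation, although it may cause aggregation. GFP impairs Drp1 at either end, and labs disagree about which is better. One working option is 0.5 µM C-terminal monomeric EGFP fusion with 0.5 µM unlabeled protein. Experience with all these probes is mixed, so check yours before filming.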